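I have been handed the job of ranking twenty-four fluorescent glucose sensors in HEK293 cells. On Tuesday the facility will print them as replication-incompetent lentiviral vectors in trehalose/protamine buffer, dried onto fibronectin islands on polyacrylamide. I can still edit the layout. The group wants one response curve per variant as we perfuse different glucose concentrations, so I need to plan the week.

My ranking depends on each island expressing one variant. By habit I would rinse the dish first and wash off floating cells later, but either rinse can increase mixing. Dried vector seems to stay put unless disturbed, and a wash may push it, or loosely attached cells, onto neighbours. I will skip both, since the gel already prevents growth between islands.

I will hold the dishes on ice and seed on Tuesday, because freezing costs transduction. The cells go in gently, in complete medium, at about 40% confluence. After 30 motionless minutes at room temperature, they go to 37 °C and 5% CO₂ with their medium unchanged. I will image on Thursday or Friday, before they form fragile mounds. Perfusion is fine by then.

The layout needs duplicates and vector-free islands, where the fraction of cells that fluoresce will estimate contamination. Before averaging, I will down-weight pixels whose time course disagrees with their island's.

Support for skipping washes is thin, but I would adopt one only if it beat unrinsed dishes from the same print run.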